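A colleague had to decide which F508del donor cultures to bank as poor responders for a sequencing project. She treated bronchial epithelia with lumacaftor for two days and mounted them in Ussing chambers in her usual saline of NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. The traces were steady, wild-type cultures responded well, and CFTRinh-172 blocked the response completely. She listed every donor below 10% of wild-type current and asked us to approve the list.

The list should wait, because her saline contains no phosphate. Without it, lumacaftor-rescued current in airway cells can be roughly 2.5-fold lower, while wild-type current holds up. Dividing by wild-type therefore keeps the error, and a responsive donor could fall below her cutoff. None of her quality checks would reveal this, and phosphate in the growth medium gives no protection.

She should classify the donors from new recordings.

1. Put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, reducing KCl to allow for the added 4.9 mM potassium. Store calcium and phosphate separately, adjust the mixture to pH 7.4 at 37°C, and look for precipitate.
2. Retain apical sodium, without which phosphate does not help. Use sodium gluconate for any chloride gradient and amiloride to block sodium channels.
3. Run corrected, vehicle and wild-type inserts in the same solutions. Take I as the current removed by CFTRinh-172, and report 100 × I(corrected)/I(wild-type) beside the vehicle value.
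4. Include matched phosphate-free inserts at equal potassium, chloride and pH. I(with)/I(without) should exceed one for corrected cells and be near one for wild-type.
5. For an early indication, add pH-matched phosphate apically to a phosphate-free chamber and wait about ten minutes. Confirm any rise with CFTRinh-172, because phosphate transport can carry current too.

Her existing values should be labeled as phosphate-free measurements that probably underestimate rescue. She should not multiply them by a fixed factor, since the loss may vary with the cells, treatment and stimulation. The evidence for the effect is limited and its clinical meaning is unknown, so her own paired inserts matter. Only donors who remain below the cutoff with phosphate present should go forward as poor responders.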